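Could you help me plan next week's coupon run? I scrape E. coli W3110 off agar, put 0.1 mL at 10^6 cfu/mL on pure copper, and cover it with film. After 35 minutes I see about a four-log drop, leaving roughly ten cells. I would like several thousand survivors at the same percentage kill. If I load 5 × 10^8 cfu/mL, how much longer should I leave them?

Wet metallic copper kills roughly the same fraction of E. coli between 10^5 and 10^9 cfu/mL, despite the protection that binding calculations suggest. Start with your usual 35 minutes, since extra time would cost you survivors. Keep scraping from agar too, because broth cultures are tougher.

Density × volume × surviving fraction gives 5 × 10^8 × 0.1 × 10^(−4), or about 5,000 survivors.

This rests on little evidence, and not every lab agrees. First compare your old, new and an intermediate density in one session, using three independent cultures and matched inert controls.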